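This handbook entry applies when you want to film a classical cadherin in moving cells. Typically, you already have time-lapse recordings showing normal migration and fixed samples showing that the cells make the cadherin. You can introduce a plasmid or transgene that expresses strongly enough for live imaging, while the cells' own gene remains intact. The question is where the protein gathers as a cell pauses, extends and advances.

1. **Replace the cytoplasmic tail with the fluorescent protein.** This is the step most easily missed. Excess full-length cadherin can stop migration, but removing only adhesion leaves something resembling a dominant negative, whose tail probably draws catenins away from native cadherin. Cells can look healthy and polarized yet never depart.

2. **Delete extracellular repeats EC2 through EC4 as well.** The aim is to prevent binding to neighboring cells.

3. **Preserve the signal peptide, prodomain, EC1, EC5, transmembrane segment and the charged residues just after it.** The product must reach the surface and pair weakly with cadherin in the same membrane.

4. **Induce expression near migration onset.** Tolerance of longer exposure is uncertain, so reassess it with any constitutive promoter.

5. **Compare the brightest cells with unlabeled neighbors.** Score departure, chain formation, speed and direction, all of which should match. Include an ectodomain-deleted, tail-bearing dominant negative to show that you can detect disruption.

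6. **Confirm association.** Require colocalization and co-immunoprecipitation with full-length cadherin carrying another tag, because a harmless reporter could still be misplaced.

7. **Counterstain the membrane.** Otherwise, Golgi and vesicles can pass for surface clusters.

8. **Measure front, middle and rear thirds.** Express each as a fraction of total cell fluorescence. Keep resting and elongating phases apart, since the front's share can more than double.

9. **Test cluster movement by photoconversion.** Swap in a convertible tag, mark a small patch and follow one migratory step. This separates travel from fresh assembly.

The design rests on few recordings in one neuronal type, and the tail's risk is inferred from the dominant negative, so always validate. The signal may differ from the native distribution, which is best quantified by endogenous tagging. Do not use this reporter for rescue, for studying tail-dependent regulation or in cells lacking the cadherin.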